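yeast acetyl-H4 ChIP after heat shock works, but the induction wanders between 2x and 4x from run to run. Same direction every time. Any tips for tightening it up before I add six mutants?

The heat shock itself is the likeliest source of scatter, because acetylation and nucleosome loss both change within minutes. A consistent 2x to 4x response is a sound starting point, and I would tighten it in this order:

- Standardise the temperature jump. Add an equal volume of hot medium (25°C culture plus 53°C medium gives about 39°C), move to a shaking water bath and check with a thermometer. Keep flasks, volumes and starting OD identical.
- Stagger cultures so that shock and fixation times are exact. Run one time course at 0, 5, 10 and 20 minutes and choose the flattest part of the response. Fix all samples at the same temperature.
- Normalise to H3 from the same chromatin, since variable histone eviction changes the apparent acetylation, and include an unresponsive locus.
- Look at the raw percent input. If the unshocked value is what moves, suspect handling stress or a baseline near background. Remember that 2x versus 4x is only one qPCR cycle.

To locate the noise, run duplicate IPs from frozen chromatin on different days. If they agree, concentrate on the cultures. If not, check shearing and washes, and stick to one antibody lot.

Then go ahead with the mutants, including wild type in every batch. Use three or four biological replicates and compare log2 induction with batch as a blocking factor.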